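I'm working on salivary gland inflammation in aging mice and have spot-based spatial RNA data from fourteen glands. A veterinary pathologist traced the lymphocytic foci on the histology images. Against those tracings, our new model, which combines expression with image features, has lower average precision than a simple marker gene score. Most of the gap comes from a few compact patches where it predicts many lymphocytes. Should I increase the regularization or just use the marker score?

**Best answer:** Find out what is in those patches before doing either. Tracings can leave out entire foci, even dense ones. If that happened, average precision is punishing a correct detection, and tuning would teach your model to miss it. The patches could also be real errors, so you need a judgment made without sight of the predictions.

First, regard all untraced spots as unchecked, even in glands with nothing traced. Plot expression-only estimates next to an image-only lymphocyte map, averaged per spot by pixel overlap. Untraced areas that light up in both are suspect. Your combined model cannot serve as either map.

Next, collect untraced spots whose prediction exceeds that slide's third quartile by more than 1.5 times the interquartile range. Do this for both methods and pool the candidates. Add an equal number of randomly chosen other spots, along with spots from traced foci.

Then comes the essential part. Cut a spot-sized image for each, shuffle them, and have a second pathologist rate infiltration as low (1), middle (2), or high (3), knowing neither group nor prediction. Settle the positive grade in advance.

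Test candidates against random spots with a one-sided rank-sum test. Higher ratings that look like those of traced foci point to omissions, though failing to find a difference from traced foci does not establish equality. Ratings like the random group suggest false positives, perhaps from RNA diffusing out of nearby foci.

Finally, compute average precision three times: as labeled, after correcting only the reviewed spots, and after removing disputed spots. Name no winner if the order flips. With no second reader, flag the glands and show the removal analysis without relabeling anything.

This review can miss foci that neither method detects. Your model also sees the same image as the reader, so they may share mistakes. Confirm with CD3 and B220 staining if you can.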